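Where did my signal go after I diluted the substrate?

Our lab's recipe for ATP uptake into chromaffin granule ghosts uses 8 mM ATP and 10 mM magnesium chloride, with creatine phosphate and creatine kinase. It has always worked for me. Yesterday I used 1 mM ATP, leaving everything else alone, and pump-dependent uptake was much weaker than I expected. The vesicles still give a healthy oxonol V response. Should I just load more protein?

Best answer: Lower the chloride first. Your magnesium salt supplies 20 mM, which suits 8 mM ATP, but the optimum follows ATP downward and is near 5 mM at 1 mM ATP. Beyond the optimum, uptake drops even with the membrane potential largely intact, and extra protein will not remove that inhibition.

Switch to 5 mM magnesium acetate plus 5 mM KCl. Avoid magnesium sulfate, because sulfate inhibits too. Confirm the peak by varying chloride from 0 to 100 mM against bafilomycin blanks, and retune it every time you change ATP.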